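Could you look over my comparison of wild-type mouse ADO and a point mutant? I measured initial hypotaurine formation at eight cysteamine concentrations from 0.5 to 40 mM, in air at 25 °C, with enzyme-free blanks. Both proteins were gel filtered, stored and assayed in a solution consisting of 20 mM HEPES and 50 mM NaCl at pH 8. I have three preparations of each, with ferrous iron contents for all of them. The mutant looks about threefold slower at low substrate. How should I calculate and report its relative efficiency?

An ordinary Michaelis–Menten comparison will do. A gap of this size can arise from the solvent when one ADO reaction contains much more glycerol than another, since concentrated glycerol activates the mouse enzyme toward cysteamine. Your proteins were exchanged into the same glycerol-free buffer and stayed in it, so that explanation does not apply, and you can use the data as they stand.

1. Subtract the corresponding blank from each initial rate.
2. Divide by the concentration of ferrous enzyme in that reaction, so that poor iron loading is not mistaken for poor catalysis.
3. Fit each preparation separately to v/[E] = kcat[S]/(KM + [S]) by nonlinear regression. Inspect the residuals and check that your highest concentration lies well above the fitted KM.
4. Calculate kcat/KM for each preparation, then give the ratio of mutant to wild type with a confidence interval based on the independent preparations.

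Report all three parameters with the buffer, temperature and air saturation. If the fits support the threefold difference, attribute it to the mutation under those conditions.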